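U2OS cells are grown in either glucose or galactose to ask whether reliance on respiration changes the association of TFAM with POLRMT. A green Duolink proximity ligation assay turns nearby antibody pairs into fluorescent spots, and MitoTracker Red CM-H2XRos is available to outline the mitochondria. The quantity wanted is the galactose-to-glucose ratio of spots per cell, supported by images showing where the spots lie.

Let N be the mean spots per cell detectable without dye. Loading this MitoTracker before fixation can leave only a fraction f detectable, so stained cells yield S = fN. Their ratio is

S(gal)/S(glu) = [N(gal)/N(glu)] × [f(gal)/f(glu)].

The last factor disappears only if both media give the same f. Dye uptake depends on membrane potential, which the carbon source can alter, so equal dosing does not guarantee this. The sparse evidence supplies no value for f either, though you can estimate S/N in each medium from identically imaged stained and unstained coverslips.

Omitting the dye makes f equal to 1. Therefore, count on MitoTracker-free coverslips, dividing spots by nuclei in whole-cell projections at a common threshold set from negative controls.

Location requires only that some spots survive. Load parallel coverslips with 500 nM for 30 minutes, process them alongside, and examine single planes.

Finally, N can rise simply with mitochondrial content per cell, M. Measure M on the stained coverslips, or by immunofluorescence if potential differs, and also report N/M when M changes.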